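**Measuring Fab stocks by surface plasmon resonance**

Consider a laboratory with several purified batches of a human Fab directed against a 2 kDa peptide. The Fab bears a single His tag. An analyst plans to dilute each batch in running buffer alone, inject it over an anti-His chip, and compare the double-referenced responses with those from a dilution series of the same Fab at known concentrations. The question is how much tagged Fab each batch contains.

An SPR response arises when mass accumulates near the sensor surface. Here, immobilized antibody catches the Fab by its tag, and a more concentrated sample produces a steeper initial rise. Standards run under the same conditions relate that slope to concentration.

The same chip and Fab need different handling when antigen is injected over the captured Fab. For some pairs, the association signal then turns downward at high antigen concentrations, most noticeably with small peptides, and the downturn is excluded before the phases are fitted separately. The cause may be antigen-induced release of Fab or antigen binding to the reference surface.

Both explanations require antigen, and these samples contain only Fab and buffer. The peptide that the Fab recognizes never enters the instrument, so the standard concentration assay is appropriate.

The analyst should measure the initial slope over the same interval for every injection, construct a calibration curve from the standards, and read each sample from it. Multiplying by the dilution factor gives the concentration to report for each batch.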